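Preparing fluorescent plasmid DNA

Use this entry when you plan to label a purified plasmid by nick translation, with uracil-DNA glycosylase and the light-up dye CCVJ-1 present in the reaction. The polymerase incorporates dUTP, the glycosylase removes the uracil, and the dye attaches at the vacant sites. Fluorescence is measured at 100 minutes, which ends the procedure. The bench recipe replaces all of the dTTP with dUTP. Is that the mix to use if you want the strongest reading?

The brightest dUTP fraction depends on the type of reaction and on when it is read. In one-pot rolling circle amplification of M13mp18, high fractions lead early, but those below 2% win in prolonged incubations. This procedure is nick translation read at 100 minutes, for which 100% dUTP is brightest, so the bench recipe stands.

1. Make the nucleotide mix with dUTP fully replacing dTTP. Mixing dTTP back in would cost signal here.
2. Prepare a matching control with dTTP at the same concentration and no dUTP. It shows how much light comes from dye and DNA without incorporated uracil.
3. Give both tubes equal amounts of plasmid, enzymes and dye, and start them together. Any difference can then be attributed to the dUTP.
4. Measure both at 100 minutes, because that is the time for which this choice of mix applies.
5. Check that the sample is clearly brighter than the control, which shows that labeling worked. If it is, record the value and continue using 100% dUTP.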